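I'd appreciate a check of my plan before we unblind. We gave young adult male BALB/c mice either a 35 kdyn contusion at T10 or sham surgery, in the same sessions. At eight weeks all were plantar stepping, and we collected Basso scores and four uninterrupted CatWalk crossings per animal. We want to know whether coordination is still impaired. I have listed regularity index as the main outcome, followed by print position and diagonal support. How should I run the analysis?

The natural first move is to compare regularity index between injured and sham animals, and here that is right. It becomes unreliable when a strain already steps irregularly without injury. Healthy A/J mice, for example, have regularity near 50% and abnormal print positions, so a mild contusion is better sought in their girdle support and then their four-paw support. Your mice are BALB/c, whose baseline stepping is regular enough for a decline to show. Keep your outcomes as listed.

Calculate regularity as 100 × 4 × the number of normal step sequence patterns / total paw placements. Average the four crossings so that each mouse contributes one value. Compare the groups with a two-sided test, and report the difference with its confidence interval. Your concurrent shams are the reference, even if they fall somewhat short of 100%.

Analyze print position and diagonal support in the same way as secondary outcomes. Finish with the routine checks, seeing whether the differences hold after adjustment for walking speed and whether they agree with the Basso scores.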